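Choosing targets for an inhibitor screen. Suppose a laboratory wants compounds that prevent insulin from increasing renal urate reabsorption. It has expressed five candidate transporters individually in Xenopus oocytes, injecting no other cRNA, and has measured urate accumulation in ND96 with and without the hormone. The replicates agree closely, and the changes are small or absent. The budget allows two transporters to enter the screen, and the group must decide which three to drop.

Retest all five in K⁺-free isotonic medium before dropping any. These assays depend on the oocyte's native insulin receptor, and even the 2 mM K⁺ in ND96 can mask a severalfold stimulation or put candidates in a different order. Close replicates offer no protection, since every replicate shares the buffer.

Prepare 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. Allow expression in ordinary ND96, then rinse the oocytes into the new medium for both hormone exposure and uptake. Begin with 30 minutes of pretreatment and 60 minutes of uptake at 25°C, verifying that stimulated uptake remains linear. Cover insulin concentrations from 50 nM to 1 μM. Run ND96 alongside, with separate untreated and water-injected groups for each buffer.

Subtract the matching background to obtain basal uptake B and stimulated uptake S, then tabulate S/B and S − B under the name of the buffer. Both are needed because withdrawing K⁺ can raise one baseline much more than another. A transporter with a modest fold change may be adding just as much urate as the apparent winner.

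Before rejecting a candidate, confirm that insulin raised phospho-Akt and phospho-ERK. For responders, 50 μM LY294002 should remove nearly all stimulation by blocking PI3K. It also lowers basal uptake, so test it alone too. Genistein is an unreliable substitute. Include OAT10 as a responder and URAT1 or OAT4 as a nonresponder, preloaded with their counter-anions.

The resulting shortlist reflects a capacity to respond in an unphysiological medium and does not establish importance in the kidney. It applies only to the substrate and direction tested, and cannot fairly include transporters that require external K⁺. Enhanced signaling is the likely explanation, but voltage and direct K⁺ effects remain possible. Comparing phospho-Akt and membrane potential between buffers helps distinguish them.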